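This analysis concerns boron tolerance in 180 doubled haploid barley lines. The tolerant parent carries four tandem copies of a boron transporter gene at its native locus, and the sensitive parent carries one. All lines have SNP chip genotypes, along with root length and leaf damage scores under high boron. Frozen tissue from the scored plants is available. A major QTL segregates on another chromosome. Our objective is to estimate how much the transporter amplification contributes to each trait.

The primary predictor will be measured copy number. Chip markers identify the parent that supplied a region, but an array can contract or expand between unchanged markers, so a scan could miss a real effect. Evidence on how often arrays change is thin, and we will check this one directly.

1. We will assay both parents and every phenotyped line by quantitative PCR, using tissue from the scored plants. Values will be normalized to a single-copy reference and calibrated to the sensitive parent.

2. We will plot copies by flanking haplotype and calculate f, the difference between haplotype means divided by the parental difference. Under linear dosage, the sample needed for a marker test rises roughly as 1/f². Because PCR averages over cells, we will also look for variation among plants of one line and among parental long reads spanning the array.

3. We will tabulate copies against major-QTL genotype, ensure that all available combinations are phenotyped, and flag sparse ones as inconclusive.

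4. The main analysis will fit trait = a + b × copies + c × genotype + d × copies × genotype, coding the major QTL as 0 or 1. We will report both slopes, b and b + d, with confidence intervals. Roots and leaves will be analyzed separately because the responsive background may differ. A categorical fit will check for saturation.

5. We will repeat the fit among lines with the tolerant parent's transporter haplotype to distinguish dosage from linked variants.

6. We will seek confirmation in otherwise identical lines differing in copies, including a single-copy line in the responsive background, and recount during that experiment.

We will call the contribution small only if these tests exclude an agronomically meaningful effect. If counts match the parental values for each haplotype, the ordinary scan will stand as an adequate test of the average effect.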